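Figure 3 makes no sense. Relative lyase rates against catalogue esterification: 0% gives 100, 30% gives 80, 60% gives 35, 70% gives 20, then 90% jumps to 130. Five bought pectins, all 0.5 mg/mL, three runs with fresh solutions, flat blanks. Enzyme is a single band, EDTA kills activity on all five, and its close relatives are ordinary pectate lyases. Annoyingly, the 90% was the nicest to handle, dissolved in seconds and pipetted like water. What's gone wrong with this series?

Suspect the 90% pectin. The other four behave as expected for a calcium-dependent pectate lyase, and instant dissolution with a watery solution suggests short chains. Very highly esterified pectins are usually made by chemical methylation, which can also cut the backbone, so that bottle probably differs in more than esterification.

There are three explanations worth testing:

1. It is fragmented, and perhaps also less esterified than labelled or unevenly esterified. This is my favourite. Some lyases are faster on shorter chains, enough to outweigh esterification, though you'll need to check yours. Get the lot certificate, run all five on size exclusion against pullulan standards, and measure esterification by titration, or by methanol release against uronic acid content. Replot using measured esterification, marking each point's number-average molecular weight.
2. Calcium is skewing the comparison. Long, low-ester chains bind calcium and can aggregate, while short, highly esterified ones stay accessible and leave it free. Compare the 0, 70 and 90% samples at 0.1, 0.5 and 1 mM calcium, watching for haze. If the ranking changes, optimise calcium for each substrate.
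3. The enzyme really accepts methylated stretches. Some pectate lyases do, but a steady fall followed by a sixfold jump would be odd. I'd believe it only after seeing it with an independent, verified, high molecular weight lot.

A contaminating pectin lyase is unlikely, since it should survive EDTA.

Today, compare flow times of the 70 and 90% samples at 5 mg/mL in 0.1 M NaCl through a viscometer or narrow pipette. Then digest both to a plateau at 232 nm, diluting as needed. A true 90% pectin should yield less product from an ordinary pectate lyase. A fast start with a low plateau suggests short chains with few cleavable sites or a small, easily cut fraction, while a high plateau suggests the label is wrong.

For Figure 3, show that point separately and explain why. Five pectins are too few to separate size from esterification by regression, so compare only those of similar size. The cleanest replacement series comes from one long-chain, high-ester parent, progressively de-esterified with dilute alkali on ice to limit chain cleavage. Before claiming a preference, run three size-matched pectins from 0.01 to 2 mg/mL and compare Km and Vmax/Km. Esterification can shift Km much more than Vmax, so the ranking at 0.5 mg/mL may not hold at other concentrations.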